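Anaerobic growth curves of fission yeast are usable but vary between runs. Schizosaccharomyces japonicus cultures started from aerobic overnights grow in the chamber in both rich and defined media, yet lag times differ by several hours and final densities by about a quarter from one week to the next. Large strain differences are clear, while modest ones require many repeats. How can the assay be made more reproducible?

The likeliest cause is the aerobic inoculum, whose growth phase and oxygen-dependent lipid reserves vary between overnights. In order of priority:

1. Standardise the preculture. Start from a fresh plate, grow two anaerobic passages in the test medium, totalling about ten generations, and inoculate from mid-log phase at an OD600 of 0.05. If the transition itself is your interest, use aerobic log cultures at a fixed OD.
2. Control residual oxygen. Equilibrate media and plastics in the chamber for 48 hours, regenerate the catalyst on schedule, and log oxygen and hydrogen each run.
3. Use one batch of medium, with filter-sterilised glucose. Keep any Tween 80 or ergosterol constant, or omit both, since japonicus can grow without them.
4. Tighten the measurement. These large cells settle quickly, so mix before every read and dilute dense samples. Check the temperature, randomise positions and fill edge wells with water.

To find the main culprit, compare aerobic and anaerobic precultures in fresh and equilibrated medium, repeated on three days. Lag that steadies with anaerobic preculture implicates the inoculum, while yield that tracks equilibration implicates oxygen.

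Include the same reference strain in every run, treat run as a block in the analysis, and compare maximum growth rates, which are usually steadier than lag or yield. For differences that remain marginal, compete marked strains in one culture.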